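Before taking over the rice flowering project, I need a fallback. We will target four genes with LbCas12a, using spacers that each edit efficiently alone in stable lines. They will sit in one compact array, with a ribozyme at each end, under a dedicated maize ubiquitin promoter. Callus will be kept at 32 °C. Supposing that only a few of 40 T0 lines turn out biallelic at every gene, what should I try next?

Bad spacers are the obvious suspect, but these all perform well singly. That leaves the way they are packaged, which has been trimmed on the assumption that one component can cover for omitted ones. Proven pieces can underperform in a new arrangement, and replacing the pieces leaves that arrangement untested.

We are trusting Cas12a's processing to stand in for ribozymes between guides. In regenerated rice, such arrays can edit poorly however respectable the promoter, for reasons still unknown. Redesigning spacers could cost me a season and four good guides. Switching the array to U6 is unlikely to help, and putting it on the nuclease transcript would probably help only partway.

My next construct will keep the dedicated Pol II cassette and add hammerhead and HDV ribozymes around every crRNA, since it takes both to approach complete editing. I'll join the four units by Golden Gate without changing a spacer. The advantage isn't seen consistently across labs, so I'll transform old and new side by side, sequence at least 30 independent lines of each, and keep whichever gives more plants biallelic at all four genes.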